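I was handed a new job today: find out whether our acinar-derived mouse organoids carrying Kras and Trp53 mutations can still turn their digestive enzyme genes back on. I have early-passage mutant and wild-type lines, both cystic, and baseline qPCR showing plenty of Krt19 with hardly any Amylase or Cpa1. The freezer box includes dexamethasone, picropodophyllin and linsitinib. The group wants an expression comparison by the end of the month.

A negative answer will only mean something if my schedule lets the cells mature. My instinct is to keep pushing mutant cells with drugs until harvest, but dexamethasone and picropodophyllin are early triggers, and leaving them in past day 4 dampens the later enzyme surge. I could end up blaming the genotype for something my feeding caused. Krt19 and Mki67 can fall either way, so they would give me no warning.

I will therefore dose with 10 µM dexamethasone plus 0.2 µM picropodophyllin on days 0 and 2, make complete changes into medium free of both on days 4 and 6, and lyse on day 8. I must keep those two out of the stock bottle.

That bottle will hold Advanced DMEM/F12 without EGF, supplemented with B-27, HEPES, GlutaMAX and 1 mM each of nicotinamide and N-acetylcysteine. It also needs CHIR-99021 at 4 µM, DAPT at 5 µM, CP-673451 at 0.25 µM, and tofacitinib, DMH1, IDE1 and JNK-IN-8 at 2 µM apiece.

For each genotype I want three arms: stock medium only, four days of drugs, and eight days of drugs. I will take RNA on days 0, 4 and 8. Day 4 Fkbp5, Tsc22d3 and Sgk1 will tell me whether an unresponsive line sensed the steroid at all. A few wells with 1 µM linsitinib replacing picropodophyllin will check the involvement of IGF1R.

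My verdict will rest on Amylase and Cpa1. Taking ΔCt as target minus reference, I get the payoff from withdrawal as 2^(ΔCt eight-day arm − ΔCt four-day arm). Its size is not well established, so I need lines from more than one mouse.

I expect partial recovery in the wild type and only transient recovery in the mutants. I will keep spare wells beyond day 8 so that I do not report a passing rise as a lasting change.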